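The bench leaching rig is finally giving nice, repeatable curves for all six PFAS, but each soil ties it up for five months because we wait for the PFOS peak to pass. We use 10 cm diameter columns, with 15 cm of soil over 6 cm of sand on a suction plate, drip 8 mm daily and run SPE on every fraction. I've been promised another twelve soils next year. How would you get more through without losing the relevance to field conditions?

I'd first try removing the sand. Once drained, it holds PFOS at air-water interfaces, and each centimetre can delay breakthrough by roughly 65 mm of drainage. Your 6 cm could therefore cost about seven weeks per run and overstate field retention. That estimate could be out severalfold, and nearly saturated sand holds little, so check by extracting the sand with its pore water from a column still releasing PFOS. Then rerun a known soil directly on the plate at the same suction, ensuring good contact and adding a bromide tracer.

I'd also run more columns in parallel and analyse fewer samples, keeping your soil depth and irrigation. Even at five months a run, six positions would handle twelve soils in ten months, but twelve to fourteen would leave room for duplicates and a reference soil. A multichannel pump and a shared regulated vacuum, with a separate plate and receiver for each column, keep the cost manageable.

To contain the SPE workload, pool fractions in proportion to volume. Keep fine resolution over the first two or three pore volumes for the short chains, then use weekly or fortnightly composites, aiming for 15 to 20 samples per column. Where concentrations allow, dilute with methanol, add labelled standards and inject directly, after checking agreement with SPE.

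If you can't add enough positions, these are the alternatives in the order I'd try them:

- Halve the soil depth to 7.5 cm. This should roughly halve the soil's share of the delay at the same flux and similar moisture, although contact time falls and packing matters more.
- Stop after six to eight weeks, then section and extract the soil and any sand. Fitting the PFOS depth profile together with the effluent data, with sand as its own layer, estimates retention, but tells you less about the slow tail.
- Screen all twelve by batch desorption, organic carbon and texture, then run four contrasting soils in full. This suits ranking, although batch tests miss air-water interfacial retention.

I'd avoid much faster dripping or saturating the columns. Your 8 mm daily is already about 2,900 mm a year, and wetter soil has less of the interface that holds PFOS in the field. Narrower columns save space, but no time at the same flux.

Before the new soils arrive, try your chosen shortcut on a soil you have already run. You can test pooling and early stopping today by combining or truncating your existing data and refitting.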